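A speech researcher would naturally assume that software set to erase vowel variability delivers none to the headphones. I read that much can remain, probably from imperfect tracking and filtering, so the output has to be recorded and measured independently.

Microbiologists likewise assume that CRISPR interference guides against the template strand do nothing. They repress mildly, which is enough for dosage-sensitive genes, so the proper controls target nothing at all. Both fields risk mistaking less for none.

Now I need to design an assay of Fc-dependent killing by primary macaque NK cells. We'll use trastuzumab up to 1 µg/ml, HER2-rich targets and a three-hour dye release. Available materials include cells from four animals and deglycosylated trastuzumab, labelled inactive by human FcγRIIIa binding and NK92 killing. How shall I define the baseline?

That label is like the software setting, since it doesn't tell me what my cells receive. The stripped antibody could be my mild guide, with primary cells as the sensitive gene. The mechanisms differ, but I'd again have a raised baseline, and would undercount Fc-dependent killing.

Human primary CD56+ cells do kill with deglycosylated trastuzumab, needing about 200-fold more and reaching roughly 40% of the parent's lysis by 1 µg/ml. For macaques I can only suspect it. My baseline will therefore be each animal's effectors plus targets without antibody. I'll treat the deglycosylated stock as a weak test antibody, match its tenfold dilutions to the parent's, and see where, if anywhere, it leaves that baseline.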